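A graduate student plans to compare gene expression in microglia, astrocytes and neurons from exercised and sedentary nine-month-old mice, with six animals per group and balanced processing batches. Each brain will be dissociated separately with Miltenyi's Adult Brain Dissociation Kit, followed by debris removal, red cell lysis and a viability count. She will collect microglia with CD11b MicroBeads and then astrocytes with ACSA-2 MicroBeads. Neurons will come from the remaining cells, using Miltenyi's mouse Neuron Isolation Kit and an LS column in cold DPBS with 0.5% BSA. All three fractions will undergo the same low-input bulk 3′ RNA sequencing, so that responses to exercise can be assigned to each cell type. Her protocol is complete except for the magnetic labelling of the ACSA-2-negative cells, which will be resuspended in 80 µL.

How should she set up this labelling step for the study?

The Neuron Isolation Kit labels the cells that are to be removed. Biotinylated antibodies and anti-biotin beads hold non-neuronal cells on the column, and whatever passes through is called neurons. The microglia and astrocytes must display a marker to enter their fractions, but a cell can enter the neuronal fraction simply by being missed.

This makes the age of the mice important. The standard kit is designed around neonatal brain, while a nine-month-old brain has mature oligodendrocytes and vascular cells whose abundance and surface antigens need not suit that cocktail. Adult neurons also survive dissociation poorly, so even a modest number of escaping cells could supply much of the RNA. Using the adult dissociation kit does nothing to change what the antibodies recognise.

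Would the earlier steps protect her? Debris removal and lysis deal with myelin fragments and red cells, and the two bead selections mainly remove microglia and astrocytes. None is designed to clear endothelial cells or pericytes. Leftover CD11b or ACSA-2 beads are harmless here, since they only help retain unwanted cells. Balanced batches guard against processing effects, but exercise can itself alter vascular and oligodendrocyte gene expression. Those responses could appear consistently in all six exercised mice and be credited to neurons, and bulk sequencing would not reveal which cells produced them. The extent of contamination is uncertain, and results in adult brain differ between laboratories, with some reporting high purity, but the risk is substantial, and adding more antibody cannot capture a cell that lacks its target.

She should therefore label with Miltenyi's Adult Neuron Isolation Kit. The usual format for up to ten million cells is 20 µL of cocktail added to her 80 µL for five minutes in the refrigerator, a wash, then 80 µL of buffer and 20 µL of anti-biotin beads for ten minutes, with the adult kit's data sheet taking precedence. She then collects the LS flow-through. Before committing the study animals, she should take one age-matched spare brain through the whole sequence and compare column input with flow-through by qPCR, looking for enrichment of Snap25 and strong depletion of Cldn5, Pdgfrb and Plp1.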